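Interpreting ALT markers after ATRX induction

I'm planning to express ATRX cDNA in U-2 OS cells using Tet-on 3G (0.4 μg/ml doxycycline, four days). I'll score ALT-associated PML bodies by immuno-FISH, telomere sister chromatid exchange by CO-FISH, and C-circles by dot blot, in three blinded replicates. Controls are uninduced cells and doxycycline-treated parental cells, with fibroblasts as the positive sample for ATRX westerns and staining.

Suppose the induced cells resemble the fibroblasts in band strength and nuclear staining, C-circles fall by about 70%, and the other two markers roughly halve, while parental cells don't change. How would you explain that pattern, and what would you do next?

The three markers report different features of ALT: telomere association with PML, exchange between sister telomeres, and production of extrachromosomal circles. A fall in all three is hard to attribute to one assay artefact, and the unchanged parental cells argue against doxycycline as the cause.

An inducible transgene could produce so much ATRX that it disrupts telomeres in a way the normal protein would not. That would require a substantial excess, whereas the band strength here resembles that of fibroblasts. Similar nuclear staining also argues against a few very bright cells hiding within a normal average. Provided the signals are unsaturated, overexpression is an unlikely explanation.

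A shift in the cell cycle could also lower the markers, because ALT-associated PML bodies and circles are enriched in S and G2. Halving them would require a large redistribution, however, and CO-FISH scores only cells that have replicated and reached metaphase. The drop in exchanges therefore argues against simple arrest.

The best explanation is that restoring ATRX to roughly physiological levels suppresses ALT, probably through DAXX-dependent H3.3 deposition and reduced telomeric replication stress. Residual signal is unsurprising after only four days. The next steps are to withdraw doxycycline and look for recovery, to test dependence using DAXX depletion and an ATPase-dead ATRX, and to measure telomeric H3.3, with an EdU profile alongside. Induction for several weeks should then reveal whether telomeres progressively shorten, which would show that telomere maintenance itself is impaired.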